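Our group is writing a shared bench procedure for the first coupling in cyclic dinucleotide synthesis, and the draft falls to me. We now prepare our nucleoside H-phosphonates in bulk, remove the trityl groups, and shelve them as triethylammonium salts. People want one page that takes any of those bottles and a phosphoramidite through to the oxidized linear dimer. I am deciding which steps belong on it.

The acid and pyridine steps look redundant, but I am keeping them. They can turn a salt that barely enters acetonitrile into a soluble residue that couples unaided. Someone who omits them may get a stalled slurry and lose days screening activators. My draft will read as follows.

1. Confirm that the protecting groups withstand acid, and dissolve each mmol of salt in 12 mL of dichloromethane.
2. Stir for 10 minutes with 10 equivalents of water and 12 mL per mmol of 6% dichloroacetic acid in dichloromethane.
3. Introduce 18 equivalents of pyridine, evaporate, and repeat the evaporation from anhydrous acetonitrile three times. Never wash or chromatograph this residue.
4. Redissolve it in dry acetonitrile at about 0.4 M. If solid remains, solve that before spending amidite.
5. Dilute to 0.1 M with 1.3 equivalents of amidite in acetonitrile, and allow 10 minutes without activator.
6. Oxidize for half an hour with 3 equivalents of tert-butyl hydroperoxide.

This default rests on little evidence. Anyone whose salt is freely soluble at 0.1 M may test ordinary activation alongside it on a small scale.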